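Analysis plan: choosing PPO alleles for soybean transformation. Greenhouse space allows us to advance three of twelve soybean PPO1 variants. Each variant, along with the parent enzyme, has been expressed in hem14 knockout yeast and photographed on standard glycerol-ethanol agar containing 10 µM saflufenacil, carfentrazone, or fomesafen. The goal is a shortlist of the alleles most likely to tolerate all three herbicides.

Ranking will use only conditions that nearly eliminate parental growth, since sensitive alleles otherwise appear tolerant. Where the parent grew, we will titrate each herbicide separately in twofold steps at pH 3 and pH 6, then replate the variants. We expect to need hundreds of times the enzyme IC50. Provisional starting points are 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6, as acidity weakens the latter. Fomesafen may spare yeast at both pH values despite its potency. If so, enzyme assays will supply that part of the ranking.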